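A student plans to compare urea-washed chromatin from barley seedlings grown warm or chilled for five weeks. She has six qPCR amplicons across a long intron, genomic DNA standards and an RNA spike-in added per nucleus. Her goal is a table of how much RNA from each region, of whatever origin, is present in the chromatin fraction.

1. When can measurements like hers mislead?

They can mislead when converted into rates. Chromatin may lack the slope expected of faster splicing, making initiation look like the only change. Rate questions call for total RNA as well, and a joint fit with a lariat term.

2. Does her goal involve that inference?

No. She wants amounts on chromatin, which she measures directly, whatever process sets them.

3. How should she proceed?

She should convert each signal using the genomic standards, normalize to the spike-in and tabulate the warm and chilled amounts as planned.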